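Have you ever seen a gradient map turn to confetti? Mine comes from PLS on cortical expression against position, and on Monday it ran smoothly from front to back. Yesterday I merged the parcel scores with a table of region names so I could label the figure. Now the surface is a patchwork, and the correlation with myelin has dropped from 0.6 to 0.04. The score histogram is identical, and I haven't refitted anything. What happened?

The merge almost certainly reordered your rows, so the right scores are now being drawn on the wrong parcels. An identical histogram with a lost spatial pattern is just what shuffling produces. Many merges sort by the key, including base R's merge and an outer merge in pandas, while plotting and correlation functions usually match values by position. Your PLS fit should be fine.

To confirm, compare the parcel IDs row by row before and after the merge. Look for alphabetical region names, or IDs sorted as text, so that they run 1, 10, 100. If Monday's table is gone, rerun the script up to the line before the merge.

The fix is to start from the original scores and attach the names with a join that preserves order, such as left_join in dplyr or merge with how="left" in pandas. Then explicitly put the table in the atlas's label order before plotting, and join myelin by parcel ID as well. The smooth gradient and the correlation of 0.6 should both return exactly.

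If sorting by ID doesn't restore them, the key itself is probably mismatched. The names table may use a different atlas version or hemisphere order, or its numbering may be offset by a background or medial wall entry. Check a few known parcels, such as primary visual and motor cortex, and rebuild the lookup from the label file you used for parcellation. Should names repeat across hemispheres, use hemisphere and name together as the key.

To stop it recurring, add an assertion just before plotting that the IDs are unique and match the atlas IDs in order. In pandas, validate="one_to_one" also catches duplicate keys during the merge. Finally, regenerate anything you saved from the merged table since yesterday, especially spin tests, because those rely on row order too and will run on shuffled data without complaint.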